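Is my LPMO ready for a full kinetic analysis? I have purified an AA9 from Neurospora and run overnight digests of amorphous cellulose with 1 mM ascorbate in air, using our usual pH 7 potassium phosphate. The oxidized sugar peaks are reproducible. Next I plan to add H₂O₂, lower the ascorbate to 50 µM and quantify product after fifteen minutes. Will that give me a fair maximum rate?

Not reliably. Your overnight digests were probably limited by slow peroxide generation, which hides buffer effects. Phosphate can slow copper reduction about tenfold in some LPMOs and make them inactivate sooner once peroxide is supplied. A fifteen-minute yield mixes speed with survival.

Run phosphate, MOPS and Bis-Tris at the same pH and temperature, starting with 100 µM ascorbate and 50–100 µM H₂O₂. Quench samples rapidly throughout the reaction, diluting the enzyme until you resolve the initial slope. Report that slope and total turnover separately. If the reaction stalls with peroxide left, add new enzyme. A restart points to inactivation.

Check reduction too. Each reduction supports around twenty cleavages, so inhibition matters mainly when ascorbate or accessible cellulose is scarce. Vary ascorbate from 25 to 800 µM, then vary cellulose separately. A buffer gap that widens as either falls suggests limiting reduction, although this pattern is inferred for phosphate. Anaerobic stopped-flow fluorescence measures reduction directly.

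Don't apply a correction factor. Few enzymes have been examined, and yours may be barely affected.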